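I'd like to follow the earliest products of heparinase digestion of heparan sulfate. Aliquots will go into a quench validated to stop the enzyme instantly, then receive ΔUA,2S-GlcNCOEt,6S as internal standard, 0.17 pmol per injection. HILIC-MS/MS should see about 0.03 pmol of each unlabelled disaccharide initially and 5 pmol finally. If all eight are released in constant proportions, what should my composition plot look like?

Continued digestion in the vials is the obvious concern, but your validated quench disposes of it. Notice instead that the products grow over a hundredfold against an unchanging dose of a similar molecule. Whatever signal that dose adds will count heavily while product is scarce, and hardly at all later.

Your standard is one CH₂ from ΔUA,2S-GlcNAc,6S, so this disaccharide's share may start high and then sink. You could mistake that for preferential early release.

Background from the analogue, probably an impurity, can leave this one product unmeasurable below roughly 0.25 pmol, ten times the amount that serves for the others. Check your own lot first by injecting solvent and replicate blanks containing just the standard, at several spike levels. Adopt the smallest precise spike throughout. Subtract the spiked blank's analyte-to-standard area ratio from both samples and calibrants, and mark early points that match that blank as not detected.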